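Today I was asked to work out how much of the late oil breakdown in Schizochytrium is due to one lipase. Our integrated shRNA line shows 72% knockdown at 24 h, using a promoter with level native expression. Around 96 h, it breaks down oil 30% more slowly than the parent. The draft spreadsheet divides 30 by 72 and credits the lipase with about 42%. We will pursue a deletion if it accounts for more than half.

The denominator comes from the wrong day. I need knockdown at 96 h, and in Schizochytrium that will probably be lower than at 24 h, however level the promoter's native transcript is. Using the early value makes the lipase look less important than it may be.

I will first verify that this line has no RNA-dependent RNA polymerase (RdRP). The host's lack of that silencing amplifier could be why repression slips, although the cause is unsettled. If one was introduced, my numerical correction does not apply.

The best input would be target mRNA from three independent transformants and the parent at 24, 60 and 96 h, so I will ask about frozen pellets. For each time, I would calculate K = 1 − R_shRNA/R_parent from normalised abundances.

Meanwhile, my working correction comes from the roughly 20% of late knockdown that an added RdRP restores. On an absolute reading, K(96) is about 0.72 − 0.20 = 0.52. On a relative reading, it is 0.72/1.2 = 0.60. Dividing 0.30 by these puts the lipase's share at 50–58%, at or above our cutoff. This retains the spreadsheet's crude assumption that breakdown through the lipase scales with its transcript.

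I must flag the correction as provisional, because it is inferred from a rescue and our construct could lose much more or less. Allowing a subjective 5–35 point loss gives knockdown of 67–37% and a share of about 45–81%. That straddles the decision, so we need the late RNA measurement before dismissing the deletion. Any flux model we build should also let lipase capacity return gradually.

If we prefer to stay with shRNA, I will propose following this construct with and without RdRP from inoculation to harvest. For deeper repression, we can test several promoter strengths against several target positions, expecting promoters to matter more, and select on production-phase performance.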